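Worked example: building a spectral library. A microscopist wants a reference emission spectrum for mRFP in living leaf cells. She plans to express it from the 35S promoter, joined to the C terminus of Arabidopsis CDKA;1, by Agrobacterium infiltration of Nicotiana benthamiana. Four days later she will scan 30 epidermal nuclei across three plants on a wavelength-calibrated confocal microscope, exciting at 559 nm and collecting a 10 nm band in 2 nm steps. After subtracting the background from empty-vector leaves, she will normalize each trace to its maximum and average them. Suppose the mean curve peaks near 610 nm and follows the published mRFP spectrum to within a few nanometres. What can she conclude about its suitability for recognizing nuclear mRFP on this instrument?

A reference for recognizing a fluorophore needs to show how that fluorophore appears in the relevant compartment through the optics that will be used. One possible concern is that joining mRFP to CDKA;1 changes its folding or chromophore environment. The chromophore, however, lies inside an independently folding barrel, and its emission is set mainly by the residues immediately around it. A terminal partner rarely disturbs these, and badly folded molecules are generally dark, lowering brightness without changing colour. To compromise recognition with a 10 nm collection band, a shift would need to be roughly ten nanometres or more. Agreement with the published curve to within a few nanometres shows that nothing of that size has occurred.

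Leaf autofluorescence could also contribute, since chloroplasts often lie beside nuclei and infiltration can stress the tissue. Chlorophyll emits mainly around 680 nm and beyond, though, and stress-related fluorescence is typically broad. Neither would reproduce the mRFP band in nuclei after subtraction of an empty-vector background. A substantial residue would appear as an extra peak or distorted tail, which the match to the published shape argues against.

She can conclude that the averaged curve is a suitable empirical reference for recognizing nuclear mRFP in these leaf cells on this instrument. A peak near 610 nm is consistent with the published value of about 607 to 608 nm at this bandwidth and step size. She should store it in the library with the excitation, beamsplitter, objective and detection settings, and use those settings for later comparisons.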